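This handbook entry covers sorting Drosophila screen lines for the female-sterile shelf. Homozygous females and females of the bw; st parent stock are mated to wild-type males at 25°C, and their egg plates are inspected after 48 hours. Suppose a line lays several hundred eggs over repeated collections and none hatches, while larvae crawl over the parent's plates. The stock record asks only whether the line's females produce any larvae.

Hatch counts reflect both the mutation and its background, and a bw; st parent can lose half its eggs. When sizing a partial deficit, that calls for heterozygote controls and possibly embryo staging. Here the question is only whether any eggs hatch.

1. Confirm larvae on the parent's plates, because they show that the males and conditions work.
2. Record the mutant egg total, because zero among hundreds is clear even against a parent hatching half.
3. Skip staging, because it cannot change this answer, and enter the line as female sterile.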